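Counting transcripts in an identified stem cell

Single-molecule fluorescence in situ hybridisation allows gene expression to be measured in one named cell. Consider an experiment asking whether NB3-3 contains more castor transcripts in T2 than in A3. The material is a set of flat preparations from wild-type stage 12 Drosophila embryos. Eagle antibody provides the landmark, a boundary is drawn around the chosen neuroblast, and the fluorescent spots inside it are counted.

The result depends first on choosing the right cell. T2 has five Eagle-positive neuroblasts per side, while A3 has four, including its NB6-4 glioblast. The thoracic addition, proposed to be NB3-4, stands where NB3-3 is expected, so selection by position compares different lineages.

Reserve channels for Msh and Engrailed. Count spots in the Eagle-positive neuroblast that lacks both, which in T2 is the lateral neighbour of Msh-positive NB3-4. This arrangement has little independent confirmation, so check your assignment in sibling embryos with Ems antibody, which marks NB3-3.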